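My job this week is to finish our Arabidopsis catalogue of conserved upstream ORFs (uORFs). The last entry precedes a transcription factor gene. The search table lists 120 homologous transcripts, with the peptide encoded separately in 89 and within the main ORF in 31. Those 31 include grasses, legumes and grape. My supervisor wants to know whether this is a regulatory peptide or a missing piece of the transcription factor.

The standard move is to reject anything fused in such distant plants, but that also rejects real regulators with fused splice variants. Even the S-adenosylmethionine decarboxylase uORF appears joined in up to roughly a quarter of transcripts.

I need the proportion: 31 / (31 + 89) is 0.26, just below the plant cutoff of 0.3. I will check that known regulators also pass in our database release. Evidence this near the boundary comes from one family, and fragments can score similarly, so I will report it as unresolved and propose a reporter test.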